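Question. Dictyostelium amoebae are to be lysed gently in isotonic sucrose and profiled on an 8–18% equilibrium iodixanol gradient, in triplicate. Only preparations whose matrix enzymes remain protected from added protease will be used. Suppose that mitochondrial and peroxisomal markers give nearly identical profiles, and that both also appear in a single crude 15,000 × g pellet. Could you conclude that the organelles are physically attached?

Model answer. Rupture and mixing of contents is the obvious objection, but protease protection shows that the organelles are sealed.

The argument treats a failure to separate as evidence of a connection. Independent objects also stay together whenever a test is insensitive to their differences. Equilibrium banding disregards size, and one hard spin collects fast and slow particles alike.

Free mitochondria and peroxisomes of similar density would therefore produce both observations. Attachment does not follow, and claiming it could mean inventing a contact that does not exist.

A more informative test is finely stepped differential centrifugation. In one gently lysed human line, it gives these organelles clearly different profiles even though they run close together in 8–18% iodixanol, probably because sedimentation scales with diameter squared. Laboratories do not all agree, so its value in amoebae must be checked.

Remove unbroken cells at 200 × g, then replace the single spin with nine of increasing force, up to about 120,000 × g, keeping the supernatant as fraction ten. Compare normalised profiles for several markers of each organelle. Reproducible divergence would show that they are not all travelling as joined units, whereas continued overlap would leave attachment to be tested by microscopy.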